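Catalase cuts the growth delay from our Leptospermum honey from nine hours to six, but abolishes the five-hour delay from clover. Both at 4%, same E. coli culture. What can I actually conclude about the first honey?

You can conclude that much of the Leptospermum honey's activity at 4% survives a catalase treatment that abolishes the clover's, which is good evidence for non-peroxide activity. Methylglyoxal is the likeliest cause, though you haven't identified it. Sugar is unlikely, since the treated clover has about as much and causes no delay.

You can't yet credit the three hours lost to peroxide, so don't report one third peroxide and two thirds non-peroxide. Catalase, at least around 1 mg/mL, can also shorten the delay from methylglyoxal alone, which the clover wouldn't reveal. Delay also needn't scale with dose, and the agents can interact.

To firm this up, I'd do the following:

- Measure methylglyoxal and spike that amount into artificial honey, then test at 4% with and without catalase. If it also loses about three hours, you haven't shown a peroxide contribution. If it loses clearly less, peroxide accounts for roughly the difference, up to the full three hours. A delay near six hours with enzyme would suggest methylglyoxal explains the remainder.
- Compare active catalase with heat-inactivated enzyme or matched BSA. Rescue by these suggests protein binding. A loss seen only with active enzyme doesn't prove the honey made peroxide, since methylglyoxal's own action may involve some.
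- Measure peroxide in the diluted honey during incubation, with no enzyme and two or three catalase doses. Use the lowest that clears it, since enough for clover may not be enough here.

Repeat with three independent cultures, ideally at 2, 4 and 8%. For now, you can write that "the honey retained substantial catalase-resistant activity against E. coli at 4%." Call it a growth delay, as these curves can't distinguish stalled cells from partial killing followed by regrowth.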